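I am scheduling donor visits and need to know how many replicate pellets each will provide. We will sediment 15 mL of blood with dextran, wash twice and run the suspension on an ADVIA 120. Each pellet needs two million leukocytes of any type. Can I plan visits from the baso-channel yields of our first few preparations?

Counting cells after handling can go wrong when stress weakens the signal used to find them. Some tumour T cells, for instance, evade receptor probes, probably because they bind them too feebly.

Your neutrophils will indeed release myeloperoxidase, and the analyser may list some as monocytes. To upset your schedule, though, that would have to change the number you calculate from. You need only total leukocytes, and the baso channel counts those independently of peroxidase.

So yes, go ahead. Multiply the baso concentration by the suspension volume, divide by two million and round down. Book enough visits to supply your replicates at that yield.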